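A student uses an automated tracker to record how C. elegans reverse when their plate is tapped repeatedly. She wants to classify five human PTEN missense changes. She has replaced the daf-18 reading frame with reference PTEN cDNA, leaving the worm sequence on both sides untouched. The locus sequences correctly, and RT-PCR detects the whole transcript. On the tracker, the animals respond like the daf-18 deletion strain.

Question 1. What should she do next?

Answer 1. She should rebuild the locus in this order: daf-18 promoter, GFP::T2A, in-frame PTEN with its stop codon, unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. She cuts just after the start codon and supplies homology arms of about 500 bp flanking the worm reading frame. The cassette stays, because expression begins on integration and the marker helps in crosses. The same guide and arms, with PTEN omitted, give her a matched null.

Question 2. Why does her first strain not show that the human protein is useless to the worm?

Answer 2. Sequencing and RT-PCR confirm DNA and RNA, but neither shows that enough protein is made. PTEN placed between the daf-18 promoter and daf-18 3′ UTR can act like a null, although one copy in the layout above moves tap responses toward normal. Too little protein is a plausible but unproven cause. The evidence covers one gene, and the effects of the UTR, GFP::T2A and cassette have not been separated, so she should adopt all three. The layout would be unsuitable if native 3′ UTR regulation were essential or were her subject.

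Question 3. How does she get from the new strain to classified variants?

Answer 3. She tracks reference PTEN, wild type and null on one day, with plates as replicates. Partial rescue will do if its distance from the null comfortably exceeds the scatter among plates.

If there is no rescue, she overexpresses the cDNA from an extrachromosomal array in the relevant neurons. Success there suggests that the knock-in's expression needs more work. If the human protein cannot cooperate with worm partners, she edits conserved residues in daf-18 instead.

Once the reference rescues, she builds each variant in the identical layout and compares it with that strain. She includes inactive PTEN-G129E, which should resemble the null if rescue depends on PTEN activity.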